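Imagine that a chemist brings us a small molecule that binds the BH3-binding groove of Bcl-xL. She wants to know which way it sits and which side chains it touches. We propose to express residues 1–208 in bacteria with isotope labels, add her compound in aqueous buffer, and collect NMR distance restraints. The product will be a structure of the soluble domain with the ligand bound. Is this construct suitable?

A hasty verdict would reject it for lacking the membrane anchor, and would send us into a harder purification for no gain.

Recall when that deletion does mislead. If you ask whether purified Bcl-xL inhibits the IP3R1 channel, the anchorless form shows nothing at 1 µM, although the complete protein inhibits. If you ask how potently it protects liposomes from Bax, you need micromolar amounts where tens of nanomolar would otherwise do. For those questions, you start with full-length protein and verify its tail.

Now look at what our chemist wants. She wants contacts within the soluble domain, measured in solution, and she is inferring nothing about activity on a membrane. Removing the anchor leaves that domain folded and helical, and indeed more resistant to heat. The groove she cares about is in the piece we are making.

So we label the protein, form the complex, assign the resonances and calculate the structure in the ordinary way, stating the construct boundaries in our report. We go ahead with residues 1–208.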